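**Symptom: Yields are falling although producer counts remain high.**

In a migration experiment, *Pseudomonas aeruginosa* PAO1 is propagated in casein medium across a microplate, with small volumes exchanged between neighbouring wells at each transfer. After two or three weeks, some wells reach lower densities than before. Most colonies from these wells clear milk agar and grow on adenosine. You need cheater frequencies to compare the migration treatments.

**Likely cause:** Your producer count may include rpoS mutants. They pass both tests but exploit others for PaAP, a secreted aminopeptidase required for casein growth. Allow for up to about a quarter of a population being misclassified.

**Remedy:**

1. Replicate fresh colonies of all isolates onto three media at 37°C, with wild-type, lasR and rpoS controls. The essential addition is ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate (NAG) as sole nitrogen source, read at 24 hours. Read quarter-strength LB agar with 4% skim milk at 18 hours, and M9 agar with 0.1% adenosine as sole carbon source at 48 hours. Marginal growth is negative.

2. Assign provisional classes, retesting unlisted patterns.

| Class | NAG | Milk | Adenosine |
|---|---|---|---|
| rpoS-type cheater | − | + | Either |
| lasR-type cheater | + | − | − |
| Doubly deficient cheater | − | − | − |
| Intermediate | + | + | − |
| Cooperator | + | + | + |

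3. Add the three cheater classes and divide by isolates scored. Keep intermediates separate.

4. Inoculate doubtful isolates and some positives into liquid NAG medium at OD600 0.05, because partial mutants can pass on agar. After 18 hours, wild type should exceed about 1 and nulls should stay under 0.1.

5. Grow members of every class, including cooperators, alone on casein for 24 hours. Compute m = ln(final CFU/initial CFU)/time.

6. Sequence rpoS, lasR and psdR in a subset. Mutations in psdR improve peptide uptake nonsocially, so choose a cooperator with matching psdR for competitions.

7. Mix marked representatives 1:99 with that cooperator on casein for 24 hours. Cheating is confirmed by poor solitary growth together with m(isolate)/m(cooperator) above 1 in mixture.

**Caution:** The NAG test rests on limited PAO1 work, and why it works is unknown. Use steps 4 to 7 to revalidate it in other strains. Where growth requires no extracellular proteolysis, RpoS loss does not indicate cheating.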